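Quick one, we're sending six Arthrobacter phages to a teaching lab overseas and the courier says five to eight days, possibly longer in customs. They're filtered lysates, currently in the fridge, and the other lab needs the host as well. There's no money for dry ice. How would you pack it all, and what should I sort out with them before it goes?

Send the lysates as liquids at ambient temperature, with the host as agar stabs. Most Arthrobacter phages should tolerate a couple of weeks without dry ice, so heat and paperwork are your main risks.

1. Settle the documents first. Have the other lab confirm import permits for both phages and host, and ask your shipping office about export rules and a transfer agreement. Nonpathogenic teaching strains and their phages normally aren't regulated as infectious substances, but check that the courier accepts cultures.
2. Titer each lysate, aiming for at least 10⁹ PFU/mL so that even a hundredfold loss leaves plenty. Fill two labeled O-ring screw-cap tubes per phage with 0.5 to 1 mL each, and keep your own stocks.
3. Make two stabs from a fresh colony in screw-cap vials. Grow them for one to two days at 26 to 30 °C, then tighten and seal the caps.
4. Bag the tubes with absorbent material inside a rigid, leakproof container, then pad that in an insulated box. A refrigerated gel pack softens temperature swings, though it won't stay cold. Mark the box to avoid heat and freezing.
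5. Attach the invoice, permits and a signed letter describing the contents as nonpathogenic teaching material with a nominal value. Ship on a Monday, avoid holidays at either end, and agree who will answer customs calls and pay fees.
6. Email the titers, plaque photos, growth temperature and media recipes, including any calcium supplement, so they can have plates ready.
7. On arrival, they should refrigerate the lysates, streak the host immediately and spot dilutions once they have a fresh culture. They should make fresh lysates and a host glycerol stock before classes use anything.

If the courier refuses liquids, you can dry lysate onto sterile filter paper for elution in phage buffer. Survival varies between phages, so test recovery after two weeks on your bench first, and declare it the same way.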